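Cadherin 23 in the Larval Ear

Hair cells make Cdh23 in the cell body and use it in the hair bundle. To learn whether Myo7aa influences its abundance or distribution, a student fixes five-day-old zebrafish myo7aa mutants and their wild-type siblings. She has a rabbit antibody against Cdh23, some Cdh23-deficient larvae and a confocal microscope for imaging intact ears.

Most people would reach for a fluorophore-conjugated secondary. It can label bundles in both genotypes while leaving even wild-type cell bodies blank, thereby hiding a loss from mutant cell bodies. To see that pool, apply biotinylated anti-rabbit secondary, avidin-biotin-peroxidase complex and finally fluorescent tyramide, with washes between. Establish a development time that reveals wild-type cell bodies before the reaction levels off, and use it throughout. Verify that the signal weakens in Cdh23-deficient larvae. Read bundles from a parallel conjugated stain, and avoid converting the nonlinear tyramide signal into fold changes.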